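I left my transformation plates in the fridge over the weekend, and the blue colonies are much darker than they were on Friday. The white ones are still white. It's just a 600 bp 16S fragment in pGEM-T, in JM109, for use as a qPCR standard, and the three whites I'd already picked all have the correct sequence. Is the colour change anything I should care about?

No, that's completely normal, and you can carry on with your three sequenced clones. The β-galactosidase in the blue colonies keeps slowly cleaving X-gal in the fridge, and the insoluble blue product builds up even though the cells have stopped growing. People often chill their plates on purpose to make blue and white easier to tell apart.

If you haven't already, make a glycerol stock of one clone (15 to 25% glycerol, at -80 °C), since plates only keep for a few weeks. Then, for the standard:

- Linearise the plasmid with an enzyme that cuts once in the vector and not in your insert, then clean it up. Supercoiled standards can amplify late and make you overestimate your samples.
- Quantify it with a fluorescent assay such as Qubit, and calculate copies from the full length of about 3.6 kb. That gives roughly 2.5 × 10^8 copies per ng.
- Freeze concentrated single-use aliquots and make fresh tenfold dilutions in low-bind tubes, from about 10^7 to 10^2 copies per reaction. Aim for 90 to 110% efficiency.

With universal 16S primers, expect some late signal in the no-template control from bacterial DNA in the reagents, and keep your lowest standard at least three to five cycles ahead of it.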